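Nuclei tagged with the replication label EdU and the dye AZDye 488 still shine after two baths of lithium borohydride. Nobody knows why, since the treatment bleaches similar dyes on antibodies. A marker later imaged in that channel looks falsely positive. More generally, a step trusted to erase a signal may leave it readable.

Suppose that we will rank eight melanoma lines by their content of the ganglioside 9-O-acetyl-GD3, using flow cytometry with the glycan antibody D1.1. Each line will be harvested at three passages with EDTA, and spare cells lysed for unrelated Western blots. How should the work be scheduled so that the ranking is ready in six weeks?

The obvious schedule never puts D1.1 on those blots, because a denaturing protein gel, like the bleach, is trusted to leave nothing to see. The consequence differs, however. Surviving dye creates an error, whereas surviving sugars could reveal one. If proteins also bind the antibody, a line rich in them could rank too high, and extra passages would only repeat the mistake.

In pre-B leukemia lysates, protein-bound 9-O-acetyl sialic acid does survive SDS-PAGE and transfer. D1.1 detects numerous bands there, including one near 75 kDa and one near 100 kDa attributed to sialylated nucleolin, so staining cannot be equated with ganglioside. For these melanoma lines that is a suspicion, to be tested in the first week. Lyse all eight in 1% Triton X-100 at pH 7.4, and blot with D1.1 beside a reactive leukemia lysate and a secondary-only strip. Save a pellet from each later harvest, and reserve the final two weeks for ranking by lipid mass spectrometry, without alkaline treatment.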